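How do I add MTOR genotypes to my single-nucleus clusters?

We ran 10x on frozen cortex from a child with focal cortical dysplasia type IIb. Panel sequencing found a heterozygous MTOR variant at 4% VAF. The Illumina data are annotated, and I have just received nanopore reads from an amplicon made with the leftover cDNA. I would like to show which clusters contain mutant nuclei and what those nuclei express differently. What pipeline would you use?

Make two call sets and give them different jobs. Simply matching cell barcodes and taking a consensus can label implausibly many nuclei mutant. PCR chimeras and barcode or UMI errors are suspected, though untested, causes. Finding a molecule in the Illumina data gives separate evidence that it existed.

1. Extract every barcode and UMI pair assigned to MTOR in your retained nuclei from the Illumina alignments.
2. Collect nanopore reads covering the variant. Those with a matching barcode form the permissive set. Those matching a listed pair also enter the strict set.
3. Separately for each set, collapse reads into UMI consensuses weighted by base quality, then combine UMIs per nucleus, ideally with a Bayesian genotyper.
4. Compare the mutant share of genotyped nuclei with 2 × VAF × mean(1 − 0.5^n), where n counts a nucleus's molecules. For you, that is about 4–8%. Sampling and capture can shift it, but a severalfold excess means you should demand more read and UMI support and rerun.
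5. Inspect lineages expected to be negative, such as endothelium. Calls in independently verified negative cells also justify tighter thresholds. Microglia are different, because labs disagree about whether they carry these variants. If strict calling retains mutant microglia, check DNA, preferably from single nuclei, before discarding them.
6. Name the carrier cell types using strict calls only. Report clusters with few genotypes as unresolved.
7. Inside those types, compare mutant with reference-only nuclei using permissive calls, which recover real molecules that Illumina missed. Some calls will be false, so confirm effect directions with the strict set and validate key results by joint DNA and RNA profiling if you can.

Expect most nuclei to remain ungenotyped, and remember that one molecule misses a heterozygous mutant half the time. The strict set's own error rate is unknown, and there are no universal thresholds.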